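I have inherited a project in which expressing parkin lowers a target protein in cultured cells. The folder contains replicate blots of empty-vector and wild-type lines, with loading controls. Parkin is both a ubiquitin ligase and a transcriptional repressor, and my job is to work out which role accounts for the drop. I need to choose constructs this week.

My instinct is to mutate the catalytic cysteine, but that can remove repression too, and I would wrongly credit any recovery to lost degradation. I'll relocate intact parkin with an N-terminal nuclear export signal instead.

After matching expression and verifying nuclear depletion, I'll divide the protein drop with the fusion by the drop with wild type. A ratio around zero favors repression, though nuclear degradation remains possible. Around one, a cytoplasmic route suffices. Precedent is slim, so I'll measure mRNA throughout to see whether export really abolishes any repression.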